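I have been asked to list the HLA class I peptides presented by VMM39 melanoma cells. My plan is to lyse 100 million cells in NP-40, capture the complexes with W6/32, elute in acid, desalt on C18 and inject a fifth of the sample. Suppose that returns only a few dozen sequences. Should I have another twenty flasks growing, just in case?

The detail that matters is NP-40 upstream of C18. C18 carries over detergents and polymers, which coelute with peptides, suppress their ionization and compete for fragmentation. A nearly blank result can hide hundreds of identifiable peptides, so my count would not tell me how many flasks I need.

Hydrophilic interaction chromatography on polyhydroxyethyl aspartamide (PHEA) keeps the peptides and removes these contaminants. In heavily contaminated class I preparations from cell lines, it gives roughly three times the identifications of C18, though the gain varies. It also rescues existing C18 eluates.

I need a tip holding 10 µl PHEA, rinsed and equilibrated in binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3). I will dissolve the dried peptides in 10 µl of 200 mM ammonium formate, add 90 µl acetonitrile and load. After washing with 100 µl binding solvent, I will elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.

The extra flasks can wait. This preparation goes through PHEA before its first injection.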